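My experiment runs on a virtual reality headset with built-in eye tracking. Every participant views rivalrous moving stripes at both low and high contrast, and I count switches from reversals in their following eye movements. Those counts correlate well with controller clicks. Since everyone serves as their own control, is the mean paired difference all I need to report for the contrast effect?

That difference is probably too small. Pairing cancels a steady false alarm rate, but missed switches still cost the faster condition more. Together, these errors make slow switching read high and fast switching read low, however good the correlation.

Play real stripe reversals at several known rates in the headset, at both contrasts, and fit detected against programmed rate. If the lines agree, divide your paired difference by their slope. If not, convert each condition using (rate − intercept)/slope. Report the raw difference too. The pattern isn't widely tested, and this replay checks it on your hardware.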